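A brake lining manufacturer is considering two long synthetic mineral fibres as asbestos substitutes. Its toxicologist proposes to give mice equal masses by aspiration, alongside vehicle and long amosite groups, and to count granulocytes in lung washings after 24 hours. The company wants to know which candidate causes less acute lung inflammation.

Picking the candidate with fewer granulocytes treats the washings as a sample of the whole lung, which they are not. Follow how the number arises. Saline enters the airspaces and brings back loose cells. Interstitial thickening and infiltrates around vessels and bronchioles stay behind. A low count therefore fits either a healthy lung or one whose damage lies in the tissue.

The distinction matters in practice, since long amosite can give fewer lavage granulocytes than an equal mass of long silver nanowires while producing worse lesions. Your substitutes may or may not behave that way, and being mineral fibres does not decide it.

It follows that you need a second measurement taken from the tissue at the same hour. In well-replicated groups, wash one lung and log fluid recovery, score the unwashed lung blind, and stain both for neutrophils. Matching orders justify lavage alone. With conflicting orders, try presenting each separately and leaving the pair undecided before routinely adding animals. Recommend neither substitute as mild until its sections have been read.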